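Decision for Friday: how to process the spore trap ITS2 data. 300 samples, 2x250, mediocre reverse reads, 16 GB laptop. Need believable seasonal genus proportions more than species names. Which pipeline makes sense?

I'd use DADA2 on forward reads only. That usually resolves genera and avoids merging losses that skew proportions against fungi with long ITS2.

Remove primers and read-through with cutadapt, then run Trimmomatic in single-end mode with SLIDINGWINDOW:5:20. Forward quality can collapse mid-read in some genera, so filtering untrimmed reads can undercount them. Filter with maxEE=2, minLen=50 and no truncLen. Learn errors per sequencing run and denoise without pooling to save memory. Classify against UNITE, including other eukaryotes to catch pollen, then sum fungal reads by genus. If classification exhausts memory, use VSEARCH's SINTAX with a 0.8 cutoff.

Before Friday, try a dozen samples spanning the seasons, comparing retention and genus proportions with and without window trimming. If DADA2 is too slow, VSEARCH clustering at 97% is a reasonable alternative. Keep unassigned fungi in your totals, and report proportions as shares of reads, since ITS copy number varies among genera.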